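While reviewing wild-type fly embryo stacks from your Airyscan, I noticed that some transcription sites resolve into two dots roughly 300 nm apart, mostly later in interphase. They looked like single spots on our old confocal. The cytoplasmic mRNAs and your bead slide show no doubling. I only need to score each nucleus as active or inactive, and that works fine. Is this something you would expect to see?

Yes, this is expected, and the two dots are almost certainly sister chromatids. Once the locus has replicated, each sister can transcribe, and the two can move far enough apart to be seen separately. That fits their appearance later in interphase.

A 300 nm gap is near the practical limit of a conventional confocal but comfortably within Airyscan's lateral resolution, which explains why you saw single spots before. Your undoubled beads and cytoplasmic mRNAs are the right controls for an optical or processing artifact. Some sites will still look single because the sisters are close together, lie one above the other, or are not both active.

You can carry on scoring as you are, calling a nucleus active if it has at least one site. If you ever count active alleles or measure their output, group dots within about 0.5 µm as one site and sum their intensities, so that sisters are not mistaken for the two homologs.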